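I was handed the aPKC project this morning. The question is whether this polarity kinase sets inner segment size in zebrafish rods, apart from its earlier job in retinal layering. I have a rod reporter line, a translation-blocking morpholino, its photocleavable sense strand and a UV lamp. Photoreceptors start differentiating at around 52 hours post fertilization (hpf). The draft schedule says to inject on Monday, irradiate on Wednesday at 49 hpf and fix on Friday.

What I need is for the kinase to be gone by 52 hpf, and Wednesday's light would only begin shutting off its supply. The morpholino has to be released and bind, and then the existing pool has to run down. With a lead of three hours, or even ten, I would expect nearly normal rods whether or not the kinase matters.

The main change, then, is to irradiate on Tuesday. Onset minus 22 hours puts me at 30 hpf. The retina will not have its layers yet, which feels wrong, but lingering kinase should probably get it most of the way there.

To prepare, I will anneal the two strands at about 1:1 and test exposures at 5 hpf until I match the conventional knockdown. I should allow for needing up to about 20 minutes.

Next I will pilot 24, 30, 36 and 42 hpf and take the latest time with a convincing phenotype and intact layers. The length and cause of the lag are not firmly known, so I will stain spare embryos for aPKC at 52 hpf. Without that, I cannot trust a negative.

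Each clutch also needs injected siblings that stay unirradiated until Friday, since four days is long enough for the caging to leak.

Before measuring shape, I must check that rods have differentiated and count them. I could lose half or more even with good timing, and hitting both paralogs could leave almost none. Beside the counts I will report the apical fraction, which is the distance from outer limiting membrane to inner segment tip, divided by the distance from outer plexiform layer to that same tip.

If we still want a Wednesday intervention, I will add a kinase inhibitor at 50 hpf. That reaches the protein already present, so it can reveal a requirement that late light would miss.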